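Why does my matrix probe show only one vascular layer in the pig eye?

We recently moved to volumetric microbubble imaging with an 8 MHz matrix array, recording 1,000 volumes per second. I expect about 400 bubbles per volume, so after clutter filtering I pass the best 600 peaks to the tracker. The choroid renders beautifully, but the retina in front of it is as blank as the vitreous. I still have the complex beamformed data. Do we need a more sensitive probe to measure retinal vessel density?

Best answer: Rerun those volumes with the 600-peak limit removed and everything else untouched. Then compare retina with vitreous. If connected vessels stand out above the vitreous background, your processing was hiding them.

Allowing 600 peaks for 400 bubbles sounds generous, but clutter and noise compete for those places too. In a volume, just as in a plane, ranking by brightness can preserve the choroid while discarding an entire dim layer. This crowding explanation is inferred from limited evidence, so let the rerun decide. If no volume reaches 600, the limit is innocent.

The unrestricted map will contain too many false localizations for measuring density. For that, clean the data first:

1. Register the volumes by phase correlation.
2. Run singular value decomposition on blocks of about 800 volumes, discarding tissue components up to the first inflection of the singular value curve.
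3. If tissue persists, high-pass filter in time near 50 Hz. This suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency), about 4.8 mm/s for your probe. Lower the cutoff for slower flow.
4. Subtract the standard deviation of vitreous intensity from all intensities, provided that region represents your noise.
5. Process positive and negative temporal frequencies separately to split the two flow directions.
6. Localize with a Gaussian point spread function, using no limit that volumes regularly hit. The planar starting kernel is 3 × 3 pixels, so compare sizes on your voxel grid.
7. Link by optimal assignment, keeping tracks of at least 10 consecutive volumes.

These values come from imaging near 15 MHz and may need tuning. You want a nearly empty vitreous, distinct layers and plausible, unforced counts. If the retina remains blank, report it as not reconstructed with these settings while you investigate filter losses, coverage, sensitivity and perfusion.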